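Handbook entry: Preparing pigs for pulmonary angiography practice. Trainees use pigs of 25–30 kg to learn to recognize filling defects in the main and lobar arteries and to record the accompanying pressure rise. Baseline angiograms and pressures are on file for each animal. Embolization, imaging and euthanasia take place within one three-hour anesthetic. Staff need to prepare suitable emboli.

Filling defects arise where lodged material displaces contrast. When they must last weeks, clot dissolves and long silk strands are useful. This session ends within hours, so use ordinary autologous clot.

1. Draw blood before giving heparin, so that it clots firmly.
2. Cut broad cylinders of clot, so that they lodge in large branches.
3. Inject gradually while watching pressures and cardiac output, because sudden overload can cause right ventricular failure.
4. Image promptly, so that each defect can be matched to a pressure reading.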